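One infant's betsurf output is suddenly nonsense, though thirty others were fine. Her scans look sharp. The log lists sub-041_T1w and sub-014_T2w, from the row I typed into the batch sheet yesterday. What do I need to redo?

You probably only need to redo that infant, from the T2-to-T1 registration onwards. The log pairs sub-041's T1 with sub-014's T2, almost certainly through transposed digits, so betsurf was looking for boundaries in two different heads.

1. Confirm her ID against the scan records, since either number could be the typo, and correct the row. Check that both images come from the same session and that the output path is hers too.
2. Move the failed run's outputs aside, including the registered T2 and transformation matrices, so that the pipeline cannot silently reuse them.
3. If she is sub-041, you can keep anything made from her T1 alone, such as its bias correction, BET mesh and transform to standard space. If she is sub-014, those need regenerating too. When in doubt, rerun the whole row in an empty folder.
4. Register the correct T2 to her T1 with FLIRT, using six degrees of freedom, and overlay them to check that the eyes, ventricles and scalp line up.
5. Rerun betsurf with the settings that worked for the other thirty, and inspect the surfaces in all three planes. If they still look wrong, check the new log for old paths, then the initial brain mesh and standard-space alignment. If she is a newborn and local outer scalp errors remain, compare with T1 thresholding or T1-only betsurf, since even the correct T2 can worsen that surface.
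6. Regenerate any masks, meshes, measurements or group results that used the bad surfaces.

The other infants don't need rerunning, provided yesterday's job didn't write into someone else's folder. Look at the modification dates in both the sub-014 and sub-041 directories, and check any other rows you typed at the same time, in case the swap went both ways.

To prevent a repeat, enter each subject ID once and have the script build both filenames from it, stopping if either file is missing. A quick comparison of the T1 and T2 IDs in the existing logs is also worthwhile, since a mismatch between similarly sized heads could be less obvious than this one.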